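An enzyme that opens hairpin-shaped DNA adapters cuts free adapter well in ligation buffer, so one might assume that it works in a finished ligation. In fact, it cuts little of the product until that is column-purified. Some unidentified leftover probably inhibits it. A clean control cannot vouch for a sample with a different history.

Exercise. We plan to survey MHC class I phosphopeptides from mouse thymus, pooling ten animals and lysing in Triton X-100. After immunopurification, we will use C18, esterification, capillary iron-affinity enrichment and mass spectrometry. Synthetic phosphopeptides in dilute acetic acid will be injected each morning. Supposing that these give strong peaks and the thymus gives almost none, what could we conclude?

Solution. The control and sample reach the detector in different company, and only the sample suffers from what earlier steps leave behind. The synthetic peptides stand where the free adapter stood, and the thymus extract where the ligation did. We could conclude that the instrument works, but might badly underestimate what thymus displays.

Here the choice of column matters too. With human HLA peptides, C18 can lose hydrophilic species and carry over detergents and polymers, which probably suppress ionization. For mouse material this is a suspicion. Spike standards into an eluate, split it, and compare C18 with a hydrophilic interaction (HILIC) tip. Load the latter in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute with 50% acetonitrile/0.2% acetic acid. If C18 is at fault, HILIC should give stronger standards. For both halves, digest capillary-clogging DNA during lysis with 100 U/mL Benzonase and 2 mM MgCl₂, and esterify for just 15 minutes, twice.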